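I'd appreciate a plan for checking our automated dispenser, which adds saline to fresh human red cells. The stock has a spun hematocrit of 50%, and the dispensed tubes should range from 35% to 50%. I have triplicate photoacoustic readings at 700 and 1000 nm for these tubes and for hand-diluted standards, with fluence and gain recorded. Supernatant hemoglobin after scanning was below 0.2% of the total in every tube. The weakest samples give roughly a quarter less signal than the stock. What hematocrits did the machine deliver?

You can read hematocrit from an ordinary calibration curve. Amplitude becomes a misleading measure of total hemoglobin when an appreciable share of cells in concentrated blood has burst, because the near-infrared signal then falls although the hemoglobin stays in the tube. Your supernatants show that essentially all of it is still inside cells. Total hemoglobin and hematocrit therefore move together, and weaker signals can be read as dilution.

1. Confirm that standards and unknowns shared the same holder, transducer position and temperature. They should also have been mixed gently before scanning, since settling changes the concentration in the beam.

2. Extract each peak-to-peak amplitude from the same time window, and divide by incident fluence and linear receiver gain.

3. Solve Pi = εHb(λi)·a + εHbO2(λi)·b at the two wavelengths. Here Pi is the normalized amplitude, and the ε values are the extinction coefficients of deoxygenated and oxygenated hemoglobin. Take T = a + b, which allows for oxygenation changing during dispensing.

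4. Spin aliquots of the hand-diluted standards to establish their hematocrits. Make sure that they bracket the unknowns, and add standards if they do not.

5. Plot mean T against spun hematocrit. Fit a line and inspect the residuals, using a smooth curve if the response bends.

6. Read each dispensed tube's hematocrit from the fit. Give an uncertainty that includes both replicate scatter and calibration error.

7. Subtract the programmed hematocrit from each estimate, and plot the differences against the settings to reveal any offset or trend.

8. Spin a low, a middle and a high dispensed sample as a routine check. If they agree with your estimates, report the delivered hematocrits and judge the dispenser against your usual tolerance.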